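Reading about gait today. Anyone measuring walking stability would assume that equal fitting windows make signals comparable. Yet the curve tracking how strides diverge flattens early for vertical force and late for forward pressure position, possibly because walkers drift along the treadmill. Each curve needs its own window. So equal settings needn't mean equivalent states.

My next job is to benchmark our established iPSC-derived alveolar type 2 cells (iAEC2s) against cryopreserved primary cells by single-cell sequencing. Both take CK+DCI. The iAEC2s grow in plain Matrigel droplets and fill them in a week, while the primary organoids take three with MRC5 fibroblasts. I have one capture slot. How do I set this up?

I also have a fast and a slow subject, and one timetable would catch them at different stages. The iAEC2s are my early-flattening curve, and three weeks would carry them past their best.

Timing is only half of it, though, and gait can't tell me the rest. MRC5 cells make iAEC2s lose SFTPC within a week, with some turning transitional and KRT17-positive. Sharing feeders would make our line look less like primary cells.

So the iAEC2s stay feeder-free. I'll seed 5,000 primary cells with 50,000 fibroblasts per insert 21 days before the slot, plate iAEC2s at 400 cells/µL 7 days before it, and capture both at similar confluence.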